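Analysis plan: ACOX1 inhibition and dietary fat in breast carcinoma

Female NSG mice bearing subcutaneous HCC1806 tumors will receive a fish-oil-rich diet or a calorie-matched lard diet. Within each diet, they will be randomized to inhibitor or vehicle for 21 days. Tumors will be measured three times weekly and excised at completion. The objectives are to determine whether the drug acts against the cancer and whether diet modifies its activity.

Rationale. Tumor measurements are produced jointly by malignant cells, supporting tissue, dead material and trapped liquid. During fish-oil feeding, ACOX1 inhibition can reduce the malignant population while size stays comparable to controls. Fluid and necrosis appear to make up the difference, with a less certain contribution from stroma. Because evidence is limited and the magnitude unknown, we will measure these components directly.

Endpoints. The primary endpoint will be histological viable cancer burden. Volume and intact weight will be secondary, with calipers also governing randomization and humane limits.

Collection. All arms will finish on day 21, whether or not their curves separate. Tumors will be photographed, weighed, bisected, uniformly drained and reweighed, with the loss recorded as fluid. Complete cross-sections will be carefully fixed and embedded in paraffin. A minimum of three regularly spaced levels will receive pan-keratin, vimentin and nuclear stains, each paired with H&E for necrosis.

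Scoring. A blinded analyst will evaluate whole-section scans at fixed thresholds. Field selection is prohibited because it favors regions that escaped treatment. Since debris can remain keratin-positive, cells will qualify only when they also have intact nuclei and lie outside necrosis. Skin will be masked, and vimentin-positive, keratin-negative stroma will be recorded separately. A human-specific marker will replace keratin if expression is lost.

Calculation. Areas will be summed across levels to give one value per mouse:

Burden = drained weight × viable cancer-cell area / total tissue area.

The denominator will include necrosis and stroma and exclude tears and drained cavities. Weight and viable fraction will also be presented individually.

Statistics. Log burden will be modeled on diet, drug and their interaction, with drug-versus-vehicle contrasts for each diet.

Quality control. Automated scores will be verified manually in every arm. Torn sections will be retained and tissue loss tabulated by group, since exclusions could remove the most responsive tumors. Any divergence between size and burden will be examined against fluid, necrosis and stroma.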